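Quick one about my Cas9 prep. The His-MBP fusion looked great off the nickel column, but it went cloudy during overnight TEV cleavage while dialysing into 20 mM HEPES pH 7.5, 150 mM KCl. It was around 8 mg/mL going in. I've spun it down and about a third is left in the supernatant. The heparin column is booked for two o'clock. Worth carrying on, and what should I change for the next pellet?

Yes, carry on. The soluble third is often perfectly good Cas9. Keep it cold, spin or filter it again just before loading, and run pellet and supernatant on a gel to check that what remains is cleaved Cas9, since free MBP and TEV also contribute to A280.

Most likely, Cas9 lost its solubility tag while concentrated in fairly low salt. For the next pellet:

- Dialyse into 20 mM HEPES pH 7.5, 300 mM KCl, 10% glycerol and 1 mM DTT or TCEP at 4 °C. TEV still works well in this.
- Dilute the nickel eluate to 1 to 2 mg/mL before cleavage.
- Include 0.5 mM EDTA to mop up leached nickel, unless you plan a reverse nickel step.
- Lower the salt to about 200 mM only just before loading the heparin column, adding diluent slowly with mixing.

If it still clouds, cleave in 500 mM KCl, or run the intact fusion over heparin first to remove nucleic acid and cleave it in the salty eluate.

Today, elute with a gradient to 1 M KCl, with glycerol in both buffers. MBP should flow through. Keep the peak in at least 300 mM salt while concentrating, and check it by size exclusion and a test digest before freezing aliquots. The precipitate isn't worth refolding.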